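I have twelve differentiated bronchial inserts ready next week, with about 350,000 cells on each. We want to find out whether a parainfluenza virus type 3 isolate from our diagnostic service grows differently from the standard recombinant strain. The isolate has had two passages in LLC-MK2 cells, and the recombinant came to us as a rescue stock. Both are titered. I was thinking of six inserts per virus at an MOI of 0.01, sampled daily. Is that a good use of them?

I would divide them between two doses. Your isolate may have picked up defective interfering particles during passage, and its titer will not reveal them. They can hold growth back at 0.01, in which case six replicates would just measure the artifact more precisely.

For each virus, infect three inserts at 0.001 (350 infectious units) and three at 0.1 (35,000). Add 0.01 if more inserts turn up. Write down now that 0.001 is your main test. Should any of those infections fail, redo both viruses at roughly 0.003.

Model log titers with a strain-by-dose term, treating washes from one insert as repeated measures, and plot the doses together.

- If the isolate falls behind only at 0.1, especially with a reduced peak, suspect its stock. Assay defective genomes and try both doses with a plaque-purified preparation.
- If it trails at both doses before leveling off, a strain difference is likely.
- If it trails only at 0.001, it may really spread more slowly.

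The choice of 0.001 comes from sparse influenza evidence, so regard it as a starting point for your virus.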